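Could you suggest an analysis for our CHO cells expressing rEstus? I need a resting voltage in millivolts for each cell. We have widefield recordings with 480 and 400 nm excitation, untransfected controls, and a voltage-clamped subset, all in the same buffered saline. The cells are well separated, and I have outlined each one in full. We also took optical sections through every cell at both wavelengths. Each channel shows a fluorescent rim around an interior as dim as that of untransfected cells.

Your existing outlines will do, and you can calibrate the whole-cell ratio as usual.

Full outlines cause trouble when some sensor sits in internal compartments that glow at 400 nm while staying almost invisible at 480 nm. That light ignores surface voltage and enlarges the denominator, making cells read too depolarized by differing amounts. Both channels must then be measured only on the rim. Your sections, however, include 400 nm and show nothing inside beyond ordinary autofluorescence, so the sensor signal in each outline already comes from the surface.

1. Drop roughly the first second of illumination, during which photoswitching settles.
2. Apply each outline unchanged to both channels and take the mean intensities.
3. Estimate each channel's background, including autofluorescence, from untransfected cells outlined and imaged the same way. Spend most of your care here, because F400 is weak and a small subtraction error moves the ratio appreciably.
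4. Calculate R = (mean F480 − background480)/(mean F400 − background400).
5. Process the clamped cells identically, keeping the optics and extracellular pH the same. Fit R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)], where Rmax is the upper plateau, ΔR the span, Vhalf the midpoint, and k the slope factor. Curves from individual cells should nearly overlap.
6. Convert the remaining ratios with V = Vhalf − k·ln[ΔR/(Rmax − R) − 1]. Flag any near a plateau, where a little noise becomes a large voltage error.
7. Treat a spare dish with 1 µM gramicidin and confirm that its cells gather near 0 mV.

If you later change the cell line or construct, look at the interior at 400 nm again. For these recordings, there is nothing to redraw.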